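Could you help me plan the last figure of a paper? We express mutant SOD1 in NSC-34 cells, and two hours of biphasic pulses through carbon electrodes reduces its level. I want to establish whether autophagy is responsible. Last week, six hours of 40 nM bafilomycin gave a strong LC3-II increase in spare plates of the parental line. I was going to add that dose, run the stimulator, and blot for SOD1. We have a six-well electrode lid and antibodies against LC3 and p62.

First establish that bafilomycin still works while the stimulator runs. Stimulation can bring LC3-II in drug-treated cells close to vehicle levels, which your spare plates would not reveal. Without this check, falling SOD1 could make you reject autophagy wrongly.

1. Plate SOD1-expressing cells for vehicle/sham, bafilomycin/sham, vehicle/pulsed and bafilomycin/pulsed conditions. Give shams unpowered electrodes. Include an empty-vector set if you can, because the construct may affect the response.

2. Add 40 nM drug or vehicle at hour zero. Pulse from hour four to hour six in the same medium.

3. Lyse all wells at hour six, with no rest. Any delay could allow the markers to recover and conceal the problem.

4. Probe the same lysates for SOD1, LC3-II, p62 and a loading control. Rely mainly on normalized LC3-II, as p62 may shift only slightly. Run at least three independent experiments.

5. Verify that bafilomycin/sham exceeds vehicle/sham for LC3-II. Then compute (bafilomycin/pulsed minus vehicle/pulsed) divided by (bafilomycin/sham minus vehicle/sham).

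6. If the answer is about one, interpret SOD1 as usual. Rescue supports lysosomal clearance, while undiminished loss argues against autophagy. If it is far below one relative to your variability, report the block as unverified and leave the pathway open.

7. Follow up a low value with a viability assay and a lysosomal pH probe. Also pulse drug-containing medium without cells, put it on fresh cultures, and compare their LC3-II with that of cultures given unpulsed drug. These tests address damage, reacidification and drug inactivation, although reduced autophagosome formation is possible too.

8. Try an adjusted dose, lysosomal protease inhibitors or ATG7 knockdown, confirming each during pulsing before you rely on it.

The interference has little independent support, and steps 7 and 8 are reasoned suggestions rather than proven fixes. Step 5 will tell you whether your cells need them.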